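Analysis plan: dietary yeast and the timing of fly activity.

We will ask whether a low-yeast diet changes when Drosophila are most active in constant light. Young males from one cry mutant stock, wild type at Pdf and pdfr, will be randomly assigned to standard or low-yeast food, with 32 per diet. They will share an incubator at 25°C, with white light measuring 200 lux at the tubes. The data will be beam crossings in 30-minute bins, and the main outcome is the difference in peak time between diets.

The comparison will be made at 200 lux alone. Light intensity becomes a problem for phase comparisons when flies lack PDF signaling as well as CRY, as their peaks move by hours between dim and bright constant light. Both groups here are cry single mutants with PDF signaling intact. In young males at 25°C, their peak moves less than an hour from 30 to 1,000 lux, so one setting within that range is adequate.

1. We will alternate the diets across monitor positions, entrain for five days in 12:12 light-dark, and record nine days of constant light. Time zero will be the final lights-on.
2. We will exclude dead flies and failed channels before revealing diet labels, and report the exclusions for each group.
3. We will fit a 24-hour cosine to each fly's counts from hours 24 to 48. The time of its maximum will be that fly's phase.
4. We will plot those phases on a circle and calculate a circular mean for each diet whose peaks cluster. Each time t becomes the angle 2πt/24, and the mean angle is atan2(mean sine, mean cosine), converted back to hours.
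5. We will subtract the standard-food mean from the low-yeast mean and wrap the result as ((difference + 12) mod 24) − 12. Positive values will indicate a later peak on low yeast.
6. We will obtain a 95% confidence interval by resampling flies within each diet.
7. We will report the rhythmic fraction and the periods of rhythmic flies over days three to nine as secondary outcomes.

If the interval excludes zero, we will conclude that diet changed the timing of activity in these flies, and give the direction and size of the change.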